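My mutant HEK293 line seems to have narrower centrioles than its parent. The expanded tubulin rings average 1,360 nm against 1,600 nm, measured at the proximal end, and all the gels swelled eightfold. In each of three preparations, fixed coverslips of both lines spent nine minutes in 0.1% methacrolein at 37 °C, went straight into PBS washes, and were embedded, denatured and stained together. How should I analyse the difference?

Divide by eight and compare the lines as you normally would, which gives 170 nm for the mutant and 200 nm for the parent. A shortfall of about 15% can also appear when methacrolein treatment runs to around 20 minutes and holds back centriole swelling. Both of your lines were washed after nine minutes, however, within the 7–10 minute optimum, so excess anchoring does not explain this gap. Calculate the difference within each preparation, and report its mean and confidence interval with the three preparations as your replicates.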